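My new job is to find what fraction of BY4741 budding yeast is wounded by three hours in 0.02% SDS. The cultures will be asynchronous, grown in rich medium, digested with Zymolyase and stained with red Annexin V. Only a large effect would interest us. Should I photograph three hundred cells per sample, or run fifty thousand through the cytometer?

Sampling noise is the obvious objection to microscopy, but three hundred cells will do for a large effect. What bothers me more is having only one criterion for a positive. Anything else that shares it, unnoticed when the rule was made, gets counted too. Colon immunologists meet this when macrophages pass their dendritic cell gate, and excluding them by CD14 alone loses true dendritic cells as well.

My intruders would be bud scars, which display phosphatidylserine even without stress. The cytometer can't tell where a signal sits, so it could report scarred mothers as damaged.

I'll use the microscope, adding Calcofluor white and focusing through each cell. Dropping everything chitin-positive would repeat the CD14 mistake, because wounds gather chitin. Patches on rings are out, and all others, including those on spots, are in. For confirmation I'll give undigested cells 15 minutes in DAPI with SDS plus 20 mM EGTA, alongside each alone and neither. With calcium available, most wounds seem to close before the dye gets in.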